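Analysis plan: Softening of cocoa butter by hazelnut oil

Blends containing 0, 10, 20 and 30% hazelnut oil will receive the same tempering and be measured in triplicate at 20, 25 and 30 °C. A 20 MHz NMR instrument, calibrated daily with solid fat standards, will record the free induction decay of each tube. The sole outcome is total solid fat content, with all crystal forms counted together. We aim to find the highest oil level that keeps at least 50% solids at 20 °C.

We will use the standard direct solid fat calculation on the FID.

Extra modelling would be needed if the solid signal were being divided between α and β/β′. In that task, a fit with one function per phase can pass poorly described β/β′ signal to the α Gaussian and report crystals that are absent. A combined FID-CPMG decay with restricted distributions helps to limit this. Our outcome counts all crystals together and fits no α term, so that misassignment cannot occur.

For each tube, we will read the signal at about 11 µs, E₁, and at about 70 µs, E₂. Solid fat content in percent will be 100·f(E₁ − E₂)/[f(E₁ − E₂) + E₂], where f is the calibrated correction for solid signal lost during the receiver dead time. Equilibration times will be identical for all blends.

We will report means and standard deviations at each temperature, regress solids at 20 °C on oil level, and select the highest tested level whose lower 95% confidence limit is at least 50%. No conclusions about crystal form will be drawn.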